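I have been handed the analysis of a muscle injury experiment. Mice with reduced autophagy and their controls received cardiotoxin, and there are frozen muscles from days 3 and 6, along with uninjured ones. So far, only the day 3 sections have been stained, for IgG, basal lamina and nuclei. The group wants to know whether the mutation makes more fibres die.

My instinct is to count everything containing IgG, but that tells me only which membranes let protein through. With autophagy reduced, fibres across most of a section can admit IgG and apparently live. I could inflate death by tens of percentage points in the mutants alone. Would dystrophin help? No, because it can move inside surviving fibres too.

So I need morphology, scored blind across whole sections, with intensity and size standards from each genotype's uninjured muscle. I will call a positive fibre leaky if it has normal size and shape, peripheral nuclei and no infiltrate around it. I will reserve necrotic for positive fibres surrounded or invaded by cells, typically shrunken or misshapen. Each class becomes a percentage of all fibres per mouse, with doubtful and regenerating fibres listed apart.

The evidence for survival is slim, so I must cut those day 6 blocks. Full-sized, IgG-negative fibres with peripheral nuclei and restored surface dystrophin in that region would support it. Small fibres with central nuclei and embryonic myosin would mean the originals died.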